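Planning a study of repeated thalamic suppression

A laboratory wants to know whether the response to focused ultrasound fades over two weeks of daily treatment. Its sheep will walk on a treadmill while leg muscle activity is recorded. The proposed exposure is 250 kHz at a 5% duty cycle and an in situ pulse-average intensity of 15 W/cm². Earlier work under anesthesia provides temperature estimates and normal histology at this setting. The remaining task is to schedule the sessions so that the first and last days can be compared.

Establish each sheep's tolerated intensity before day one. Most awake sheep may shake their heads or lurch at settings that leave tissue unharmed, and lowering the dose midway could mimic a fading response. Sonicate for about ten seconds, reduce the intensity after any reaction, and repeat until the animal stays undisturbed. Plan on roughly a third of the original intensity, near 5 W/cm² in situ, where suppression of a few percent can still be detected. This estimate rests on limited evidence, so confirm suppression, then hold each animal's dose constant across days.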